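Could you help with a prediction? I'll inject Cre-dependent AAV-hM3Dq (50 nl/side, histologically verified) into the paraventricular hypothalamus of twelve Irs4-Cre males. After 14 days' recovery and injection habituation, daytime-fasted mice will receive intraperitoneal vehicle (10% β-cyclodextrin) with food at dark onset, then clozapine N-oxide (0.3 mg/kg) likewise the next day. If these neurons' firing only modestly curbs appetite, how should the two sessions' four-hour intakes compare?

The detail to weigh is the clozapine N-oxide dose, because mice convert some of it to clozapine, which acts on native histamine, serotonin and other receptors, and your vehicle session doesn't control for that. To mimic appetite suppression, enough would have to form to sedate the mice or otherwise disturb feeding. That is mainly a concern at roughly 5 to 10 mg/kg. You are giving about a twentieth of that, and only a small fraction is converted, so an appreciable effect on hungry mice at dark onset is unlikely. Your 0.3 mg/kg is still enough to activate hM3Dq.

You should therefore expect four-hour intake to be modestly lower after clozapine N-oxide than after vehicle, with the mice still eating substantial meals. Activation begins within roughly 15 to 30 minutes and lasts for hours, covering a period when baseline intake is high enough to reveal a reduction. Compare each mouse with its own vehicle session. Most of the twelve should eat less, although nightly variation may leave a few unchanged or slightly higher.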